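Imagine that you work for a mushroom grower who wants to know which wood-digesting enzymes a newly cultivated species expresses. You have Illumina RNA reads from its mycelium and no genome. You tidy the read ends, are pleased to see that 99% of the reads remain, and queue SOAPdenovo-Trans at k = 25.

What catches an experienced eye is SOAPdenovo-Trans receiving almost unfiltered reads. Trinity and Trans-ABySS benefit slightly from such generosity, but here it can cost half your BUSCO completeness. So run Rcorrector, then Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, even if only three quarters of the reads survive. Your fungus may behave differently from the few plants behind this advice, so score both trimming choices with BUSCO. Also race Trinity against k = 21 and multiple k-mers, because on strictly cleaned reads SOAPdenovo-Trans can tie or win.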